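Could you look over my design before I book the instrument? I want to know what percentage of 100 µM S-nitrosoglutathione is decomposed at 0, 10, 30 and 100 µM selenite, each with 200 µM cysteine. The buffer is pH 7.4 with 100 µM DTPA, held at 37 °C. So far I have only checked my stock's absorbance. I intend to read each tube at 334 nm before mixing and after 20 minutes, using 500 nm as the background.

Replace the 20-minute reading with a time course. At your selenite doses, expect GSNO to be gone within about six minutes. Secondary products then absorb broadly, lifting A334 to a stable level that your background correction will not remove. Complete decomposition could read as roughly half, and your fastest dose could look weakest.

Scan GSNO alone from 250 to 600 nm. Add selenite, then cysteine, and rescan every 30 seconds for half an hour.

For each dose, find the lowest value of A = A334 − A500. Report 100 × (A_start − A_min)/A_start and when that point occurred. Wherever absorbance recovers, the percentage is a lower bound, because products may appear before decay ends. Use the spectra to see whether the GSNO band has gone, and watch uncorrected 480 nm absorbance for product growth.

Since extent will probably saturate, compare doses by fitting just the descent to c + a·exp(−bt). Add doses of 0.5–3 µM, where extent is easier to read, and a cysteine-plus-selenite control. That control reveals product absorbance but may not be subtractable.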